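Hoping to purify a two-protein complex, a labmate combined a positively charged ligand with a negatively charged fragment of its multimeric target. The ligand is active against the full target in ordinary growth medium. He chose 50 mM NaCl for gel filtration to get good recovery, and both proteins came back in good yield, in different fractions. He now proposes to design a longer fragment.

Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and rerun in that buffer, provided they stay soluble. Salt weakens charge pairing, so even 10 mM can let the column separate biologically active partners. Sacrifice recovery of free ligand, which may adsorb, and judge success by co-elution on gels relative to each protein alone. Since these figures reflect a lone example, step the salt upward to find your limit. Low salt can produce artifacts, so seek resin-free confirmation by native mass spectrometry around 5 mM ammonium acetate.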